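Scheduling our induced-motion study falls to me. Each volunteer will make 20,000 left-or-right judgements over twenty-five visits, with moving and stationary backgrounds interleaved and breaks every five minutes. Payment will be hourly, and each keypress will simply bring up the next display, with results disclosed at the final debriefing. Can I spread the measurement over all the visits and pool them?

Fatigue comes to mind first, but the frequent breaks provide for it. Thousands of choices under a biasing context also resemble the conditions in which trained animals learn to cancel an illusion. That learning needs outcomes that reveal one-sided errors and make correcting them worthwhile. It is why long monkey experiments should put reward boundaries at the estimated perceptual shifts.

My volunteers get no such outcomes. Either key leads to the same next step and the same pay, and they learn nothing about accuracy until the data are in. There is no reward boundary for them to adapt to, or for me to move. I will book all twenty-five visits and pool them in the usual psychometric analysis.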